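Detectors follow labels, even after those labels have changed hands. When injected cells carry a radioactive metal for PET imaging, the ones that die release it, and bone takes it up. The scan then shows apparent cells where there is only metal. Any escaped tracer with somewhere to settle can create such a false address.

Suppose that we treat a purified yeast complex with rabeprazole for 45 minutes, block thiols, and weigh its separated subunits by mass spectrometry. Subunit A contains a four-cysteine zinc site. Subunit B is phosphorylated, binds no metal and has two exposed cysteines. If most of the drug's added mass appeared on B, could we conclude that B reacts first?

The inference runs from a late position back to an initial event, which fails if the label can resettle meanwhile.

| Role | PET | Yeast complex |
|---|---|---|
| First holder | Injected cell | Presumably A |
| Escape | Cell death | Thiol attack on the disulfide adduct |
| Later holder | Bone | Possibly B |

We could therefore credit B with A's reaction. For this untested complex, transfer is a suspicion, but the result could not exclude it.

Whereas PET users clear escaped metal with a chelator, here we should prevent escape. Have N-ethylmaleimide (NEM) present from the start and label for only minutes. It caps free cysteines, while those on zinc largely resist and still capture drug. Compare 0, 1, 10 and 50 mM NEM, pretreating for ten minutes and labelling for no more than ten. In drug-free samples, mass gain divided by 125 Da should roughly match the number of non-coordinating cysteines. If B's label was second-hand, NEM should increase the adduct on A; loss from B alone proves nothing, since NEM caps B's cysteines either way. Make the assignment at the lowest concentration giving selective labelling.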